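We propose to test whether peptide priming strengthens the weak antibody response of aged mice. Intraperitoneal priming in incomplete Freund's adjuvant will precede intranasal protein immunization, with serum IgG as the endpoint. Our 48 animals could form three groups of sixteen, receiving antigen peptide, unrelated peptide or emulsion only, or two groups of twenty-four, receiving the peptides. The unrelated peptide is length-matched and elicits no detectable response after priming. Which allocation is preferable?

Review. The larger groups buy precision, but stake the interpretation on a sham treatment being neutral. A sham that is silent when tested early can still change how a system answers a later stimulus, because the early test never applies that stimulus.

In this proposal, the early test is the check after priming, and the later stimulus is the protein. If the unrelated peptide further weakens an already poor response, the two-group design would announce a rescue of aged immunity when no animal had been helped.

Priming with an unrelated peptide can in fact lower subsequent IgG about threefold, even with no homology and no early sign of immunogenicity. Support for this is limited, and whether your peptide does it in aged mice needs checking.

Choose three groups, since only the emulsion-only animals can show which peptide group moved. Sixteen each should be adequate for a half-log difference if the standard deviation is about 0.4 logs. Run them concurrently, estimate all three contrasts in log10 titer with Tukey intervals, and assay the final sera against the unrelated peptide too, as antibodies to it can emerge late. State in the proposal that success requires the antigen peptide to outperform both other groups.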